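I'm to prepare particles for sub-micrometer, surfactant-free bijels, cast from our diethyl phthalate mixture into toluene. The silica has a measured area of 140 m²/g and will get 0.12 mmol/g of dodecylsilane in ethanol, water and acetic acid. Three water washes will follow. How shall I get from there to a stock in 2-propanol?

The silane dose is the obvious worry, but on that area it corresponds to the recommended 13%. That leaves the handover between solvents. A surface doesn't necessarily forget its previous liquid, and the charge it had there can shape what it does later.

My particles' previous liquid will be wash water, still around pH 3. Transferred like that, they will give pores of roughly 10 µm, and I'd miss the target tenfold. My instinct says that low charge should speed adsorption and jam finer domains, but here the instinct is wrong. The more ionized particles do better, with hardly any change in contact angle, and I have no established mechanism to offer.

So the silica must reach pH 7–8 in water first. After wash three I'll add 0.1 M NaOH slowly, aiming for 8 at this coverage and trusting the electrode over any calculated volume. Only then will I centrifuge and redisperse in 2-propanol, twice, to finish at 30–40 wt%.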